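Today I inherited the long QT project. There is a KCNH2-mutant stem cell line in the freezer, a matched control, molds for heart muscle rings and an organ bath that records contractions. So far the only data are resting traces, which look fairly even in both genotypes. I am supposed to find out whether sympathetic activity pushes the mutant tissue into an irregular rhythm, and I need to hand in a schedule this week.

Most people would reach for isoprenaline, and I nearly did. But KCNH2 also works in sympathetic neurons, and variants can make them hyperactive. A bath agonist misses their firing, local release and co-transmitters, and may even steady mutant muscle. I need mutant nerves in the tissue, which means about twelve weeks.

For each organoid, I will embed 250,000 iPSCs in 50 µL of 1 mg/mL collagen, in Neurobasal-A with B27, N2 and ascorbate. The additions are as follows.

- Days 0–5 need 10 µM SB431542, 100 nM LDN193189, 3 µM CHIR99021 and 10 µM DAPT.
- Days 3–10 need 100 nM retinoic acid, and days 3–15 need 10 ng/mL BMP4.
- Days 10–15 need 10 ng/mL FGF2, and days 10–28 need 5 ng/mL TGFβ1.
- Days 15–28 need 2.5 µM DAPT.

After confirming PHOX2B, TH and DBH, I will seat day-40 organoids between the arms of four-week rings (80% cardiomyocytes, 20% fibroblasts) and feed them equal parts neural and cardiac media for six weeks. I want all-control tissues, all-mutant tissues, and control muscle with mutant neurons to isolate the nerves' contribution. Roughly a third may not respond, so I will cast extras and report nonresponders.

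On recording day, I titrate calcium to half-maximal contraction and take a baseline. Next comes 100 nM atropine, since some neurons are cholinergic, and then 30 µM nicotine. **I must analyze the first 30 seconds, because the effect can pass quickly.** I compare the standard deviation of interbeat intervals with baseline and across genotypes, separating extra beats from smooth acceleration by eye. Coupled controls should speed up, and propranolol should reverse that.

Separate runs get 1 µM isoprenaline, 1 µM propranolol before nicotine, or 50 µM mexiletine before repeat nicotine. Propranolol failing would not clear the neurons. Mexiletine succeeding would not locate the fault, since it acts on both cell types, and this dose exceeds clinical levels.

Finally, I will give neuron-free mutant rings nicotine, check desensitization with a mexiletine-free repeat, and confirm afterdepolarizations by voltage recording. The approach rests on few variants in one background, so mine may differ.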